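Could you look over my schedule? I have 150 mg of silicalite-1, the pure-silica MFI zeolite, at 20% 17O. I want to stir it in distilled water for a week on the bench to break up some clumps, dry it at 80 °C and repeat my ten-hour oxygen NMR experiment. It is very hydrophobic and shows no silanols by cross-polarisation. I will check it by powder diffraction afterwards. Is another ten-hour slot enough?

The week in ordinary water is what threatens your experiment. Although the pores will not fill, a little water enters and swaps oxygen with the framework, starting within hours. Undetectable silanols offer no protection, and diffraction can look perfect afterwards.

For MFI, allow for an exchanged fraction, f, of about a third. Your enrichment would fall to around 13%. Since scans scale as 1/(1 − f)², you would need about a full day. This estimate comes from uptake in individual preparations, so your batch may differ.

The best plan is to break up the clumps gently while dry and keep your ten-hour slot. If water is essential, proceed as follows.

1. Put a small portion through exactly the intended soak, stirring and drying.
2. Record short-flip-angle 17O MAS spectra of that portion and untreated powder, and normalise by mass and scan count.
3. Take the treated-to-untreated intensity ratio as 1 − f, allowing several percentage points of uncertainty, and book time accordingly.
4. Check for damage separately by 29Si NMR and diffraction.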